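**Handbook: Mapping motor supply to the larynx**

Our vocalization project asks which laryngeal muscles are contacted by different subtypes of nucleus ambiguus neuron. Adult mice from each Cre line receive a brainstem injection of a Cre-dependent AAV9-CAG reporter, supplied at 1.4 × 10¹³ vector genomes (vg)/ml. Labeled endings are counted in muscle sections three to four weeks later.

1. **Make a tenfold working dilution.** Combine 1.5 µl of vector with 13.5 µl of chilled sterile PBS. Concentrated virus may seem the surest way to fill endings, but AAV in the ventrolateral medulla carries a reported risk of abrupt toxicity two to three weeks after surgery, before the larynx is collected.
2. **Divide 150 nl equally among three sites.** Spacing them about 300 µm apart distributes 2.1 × 10⁸ vg along the nucleus. Hold the pipette still for five minutes after each to reduce reflux.
3. **Test every new lot through the final collection day.** A healthy first week cannot reveal a delayed effect, and this dose rests on experience alone.
4. **Log weight, respiration and activity daily.** Apply predetermined humane endpoints, and use less vector next time if mice worsen late.
5. **Amplify the reporter with antibodies before considering more virus.** The recipe was developed for cardiac ganglia, so verify laryngeal labeling in Chat-Cre animals before scoring any muscle as negative.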